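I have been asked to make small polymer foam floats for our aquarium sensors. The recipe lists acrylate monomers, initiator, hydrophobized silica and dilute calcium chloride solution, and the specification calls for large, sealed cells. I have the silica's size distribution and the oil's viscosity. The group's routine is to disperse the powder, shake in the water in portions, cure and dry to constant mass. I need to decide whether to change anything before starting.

My first thought is whether the order of addition needs special care. It does when particles share the job with a small amount of surfactant that is meant to open the pores. Surfactant at the outset can spoil the emulsion, and surfactant at the very end may open nothing. The remedy there is to introduce it, diluted in monomer, ahead of the final water portion. Labs report mixed success with that, so I would verify it against the other timings before relying on it.

This recipe has no surfactant, though, and the floats need sealed cells. Particles alone tend to give exactly that structure, so there is no addition to reschedule.

I will follow the routine. I will disperse the silica and initiator in the monomers, then shake in each portion of salt solution until no free water remains. After curing and drying, I will fracture one float to inspect its cell walls by electron microscopy. I will also weigh another before and after submerging it to check for water uptake.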